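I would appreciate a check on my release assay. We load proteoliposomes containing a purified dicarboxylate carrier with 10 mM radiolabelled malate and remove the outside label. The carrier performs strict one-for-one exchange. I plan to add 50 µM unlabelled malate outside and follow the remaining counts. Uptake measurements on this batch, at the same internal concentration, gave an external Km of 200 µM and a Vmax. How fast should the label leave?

An outside substrate can unexpectedly slow release through a polyspecific transporter such as OCT1, even well below its uptake Km. One plausible reason is that a different compound builds up inside and obstructs export of the probe. Your carrier, however, swaps one malate for another. The internal concentration stays constant and no new compound enters, so the usual saturation calculation applies.

1. Calculate the fraction of maximal exchange as S/(Km + S). Here, 50/(200 + 50) gives 0.2, so expect exchange at 20% of Vmax. Your uptake constants apply because each inward movement is coupled to an outward one under the same conditions.

2. Convert that flux into a rate constant with k = 0.2 × Vmax/Q, where Q is the exchangeable internal malate per milligram of protein. The predicted half-time is 0.693/k.

3. Dilute the loaded vesicles into buffer with or without malate, keeping temperature, pH and osmolarity matched. Use enough volume that the total amount of malate outside greatly exceeds the amount trapped inside, which limits the return of released label.

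4. Sample at time zero and at several points spanning about three predicted half-times. Stop transport with your validated stop solution, separate the vesicles from the medium, and count them.

5. Inspect the buffer control, which should lose little label. Run protein-free liposomes as well to estimate leakage.

6. Fit the remaining counts to a single exponential with a plateau, since vesicles lacking active carrier will keep their label. Account for any leakage, and compare the fitted k with your prediction.

7. Repeat with independent preparations, and report the rate constants with their spread.

Draw the malate curve below the buffer curve. Raising outside malate to 200 µM should bring exchange to half of Vmax, which gives you a simple additional check.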